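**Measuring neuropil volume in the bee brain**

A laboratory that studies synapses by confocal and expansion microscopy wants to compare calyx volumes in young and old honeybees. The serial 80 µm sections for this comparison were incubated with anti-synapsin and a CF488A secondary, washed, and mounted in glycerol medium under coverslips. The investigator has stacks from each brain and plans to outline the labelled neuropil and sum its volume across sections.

Whether one round of immunostaining is adequate depends partly on what happens to the tissue afterwards. In protein-retention expansion, gelation and proteinase K treatment remove fluorescence, and swelling spreads the remainder through a volume tens of times larger. Such specimens can benefit from a repeat of the primary and secondary incubations after digestion.

These sections went from their final wash into mounting medium. They were neither digested nor swollen, so there is no such loss to make up. The ordinary single staining is appropriate, and the investigator should analyse the existing stacks.

Outline the calyx in regularly spaced optical planes, using the same anatomical boundaries for every animal and without knowing its age. Multiply each area by the distance between sampled planes, corrected for any refractive index mismatch, and add the products over all sections. Confirm, as with any thick preparation, that the boundary remains visible at middle depths. Then compare the age groups with one volume per bee. No expansion factor enters the calculation.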